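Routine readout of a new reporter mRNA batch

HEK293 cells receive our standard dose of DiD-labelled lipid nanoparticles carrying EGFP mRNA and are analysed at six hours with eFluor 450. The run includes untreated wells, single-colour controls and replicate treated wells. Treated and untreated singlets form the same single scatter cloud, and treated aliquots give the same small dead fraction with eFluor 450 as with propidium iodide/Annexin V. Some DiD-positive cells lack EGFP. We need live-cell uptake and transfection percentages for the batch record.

Use the ordinary scatter gate and eFluor 450 exclusion, and report the percentages without correction. Extra gating is needed when nanoparticles create damaged cells with low forward scatter that carry particles, barely express and partly evade the viability dye. Here scatter is unchanged and the stains agree on treated cells, so the usual live gate is sound.

1. Apply compensation from the single-colour controls, so that spillover is not mistaken for uptake or expression.
2. Inspect the signal against acquisition time and omit any interruptions, because clogs and bubbles distort measurements.
3. Draw one forward and side scatter gate around the cell cloud. This removes debris, which would inflate the negative count.
4. Select singlets using forward scatter area against height. A pair containing one green cell would otherwise register as a single positive event.
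5. Keep the eFluor 450-negative cells and record their share of singlets. They form the denominator for both requested percentages.
6. Set the DiD and EGFP boundaries using untreated live cells, checking them against the single-colour controls. Hold them fixed across wells so that replicates are comparable.
7. Calculate uptake as 100 times the DiD-positive live count divided by the total live count. Calculate transfection in the same way from the EGFP-positive live count. Add median intensities, since percentages do not show how much signal each cell has.
8. Report DiD-positive, EGFP-negative events as live cells with associated particles and no detectable expression at six hours. Delayed expression and poor endosomal escape are both reasonable possibilities, although this single reading cannot distinguish them.
9. Enter the replicate mean and spread, cell counts, dose and harvest time in the batch record. The result applies to those conditions, and later batches should be compared on the same terms.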